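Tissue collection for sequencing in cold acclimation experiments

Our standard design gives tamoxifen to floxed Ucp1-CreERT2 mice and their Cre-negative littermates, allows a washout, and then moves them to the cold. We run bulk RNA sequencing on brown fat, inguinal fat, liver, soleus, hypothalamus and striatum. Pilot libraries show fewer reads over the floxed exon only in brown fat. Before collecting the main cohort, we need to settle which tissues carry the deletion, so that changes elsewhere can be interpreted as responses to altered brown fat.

Sequencing covers thousands of genes, but only in the pieces you collected. It also averages over cells, just as qPCR does. If deleted cells supplied 2% of a transcript, exon counts fall by only 2%, well within ordinary variation. Locate recombined cells before fixing the collection list.

1. Breed this exact driver to Rosa26-tdTomato. A map of constitutive Ucp1-Cre cannot substitute, because lines sharing a promoter can behave differently.
2. Reproduce the cohort's age, dosing and temperatures, since these affect where recombination occurs. Add Cre-negative mice to reveal background fluorescence and undosed carriers to reveal leakiness.
3. Inspect organs throughout the body with a fluorescence stereomicroscope, then section them to identify labeled cells. Preserve the choroid plexus inside the brain ventricles. Ucp1-CreERT2 can label a small fraction of its cells even when hypothalamus, striatum and peripheral organs retain normal target mRNA. This step matters most, because adding plausible organs could still leave such a site out.
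4. Isolate every labeled structure for PCR of the recombined allele, or probe the deleted exon in situ. Reporters can recombine more readily than your gene, so red cells are only candidates.
5. Measure the target in white fat again after cold exposure, which activates Ucp1 there. Browning need not cause deletion, since Cre and tamoxifen must be present together.
6. Consider whether the gene's function at any extra site could explain the phenotype. If it could, confirm with an independent driver or local deletion. A gene that is not expressed in the plexus raises little concern there.
7. Report the tissues tested and name the choroid plexus, stating plainly if it went unexamined. Readers will otherwise assume the brain was cleared.

The driver remains highly selective for brown fat. Evidence for plexus labeling is sparse and qualitative, and it establishes neither target loss nor a physiological effect. Steps 3, 4 and 6 address these questions in your mice.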